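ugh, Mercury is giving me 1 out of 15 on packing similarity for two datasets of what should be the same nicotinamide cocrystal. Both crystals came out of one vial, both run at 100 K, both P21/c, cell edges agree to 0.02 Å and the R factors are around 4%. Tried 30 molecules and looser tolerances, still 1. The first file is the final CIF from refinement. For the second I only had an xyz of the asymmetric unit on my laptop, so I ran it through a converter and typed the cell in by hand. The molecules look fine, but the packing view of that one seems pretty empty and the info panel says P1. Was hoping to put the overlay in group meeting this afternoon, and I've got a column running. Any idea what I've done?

You lost the symmetry in the conversion. An xyz file carries no space group, so the converter defaulted to P1 and Mercury is packing only one of the four asymmetric units. That explains both the empty view and the single match.

1. The best fix is to get the second dataset's final CIF or .res from the diffractometer computer, or ask someone to send it while you watch your column. Mercury opens either.
2. Otherwise, open a copy of the converted CIF in a text editor and replace its space group entries and symmetry operator loop with those from the good CIF. Change the operators as well as the name, and check your typed cell, especially β. This works only if the conversion preserved the original origin and axis orientation, so reload it and look for sensible hydrogen bonds and no clashes. If molecules collide, you need the original file.
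3. Rerun with 15 molecules and the default tolerances. If they are the same form, as looks very likely, expect 15 out of 15 with an RMSD below about 0.1 Å.

If time runs out, show the matching cells and a simple molecular overlay this afternoon, and say the packing comparison is to follow.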